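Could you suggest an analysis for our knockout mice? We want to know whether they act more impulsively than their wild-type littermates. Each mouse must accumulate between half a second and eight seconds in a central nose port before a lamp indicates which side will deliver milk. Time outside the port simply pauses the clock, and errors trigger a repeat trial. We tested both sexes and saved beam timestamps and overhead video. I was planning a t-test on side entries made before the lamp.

That test would cover only the early responses a mouse finishes. Pulling out and going straight back costs less, can be several times more common, and may expose a genotype difference that side entries miss. Make it a main outcome.

1. Hide the genotypes and plot the durations of all withdrawals before the lamp. Choose cutoffs for beam flicker and prolonged disengagement, and check them on video. An aggressive filter will delete real movements.

2. Label each quick return without a side visit as a premature initiation. Label each side entry before the lamp as a false alarm.

3. Remove the repeat trials that follow errors. Divide each mouse's two counts by its remaining trials, keeping every event when a trial contains several.

4. Fix a boundary between short and long scheduled holds before unblinding. Plot both rates against scheduled hold and calculate them within each category, because easy trials can bury an effect confined to long waits.

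5. Model each outcome with genotype, hold category and their interaction, accounting for sex and repeated measurements. Check whether a few mice drive the result. Compare completed trials and mean reaction times for signs of learning, motivational or motor differences.

6. Assess attention separately through reaction-time skewness for each mouse and hold category: n × Σ(x − mean)³ / [(n − 1)(n − 2)s³]. Here x is a reaction time, n is the trial count and s is the sample standard deviation. Make sure high values reflect more than one trial.

7. Report both impulsivity outcomes. Similar false alarm rates alone show only that completed early responses did not detectably differ.

Support for this approach comes from rats on unpenalized, cumulative holds, so check how frequent each event is in your mice. Initiations will not necessarily be more sensitive, and separating them from hyperactivity requires an independent activity measure.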